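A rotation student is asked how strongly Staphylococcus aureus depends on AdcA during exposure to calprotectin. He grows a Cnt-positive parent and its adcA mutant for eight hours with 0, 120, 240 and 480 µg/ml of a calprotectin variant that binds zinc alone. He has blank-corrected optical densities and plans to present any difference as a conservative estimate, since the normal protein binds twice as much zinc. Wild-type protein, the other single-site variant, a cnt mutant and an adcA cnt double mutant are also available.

Question 1. The cells have Cnt, and the protein leaves manganese and ferrous iron unbound. Why does that pairing undermine his estimate?

Answer. The freed metals appear to interfere with staphylopine-mediated zinc uptake, increasing reliance on AdcA. Despite binding less zinc, the variant can produce a defect that is absent with native protein, so his number is no lower bound.

Question 2. What should he measure instead?

Answer. He should use wild-type calprotectin at doses ranging from no effect to strong inhibition of the parent, keeping background metals fixed and low. With R defined as optical density with protein divided by that without, the defect at each dose is 1 − R(mutant)/R(parent). If he finds none, a double mutant growing worse than either single mutant would reveal overlapping functions.

Question 3. How can he check the explanation, given that the mechanism is unproven?

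Answer. He can compare both single-site variants at equal concentration, matching nominal zinc capacity. A defect confined to the zinc-only variant implicates the freed metals. He can then titrate manganese and iron separately, at fixed zinc and protein, and look for a widening defect.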